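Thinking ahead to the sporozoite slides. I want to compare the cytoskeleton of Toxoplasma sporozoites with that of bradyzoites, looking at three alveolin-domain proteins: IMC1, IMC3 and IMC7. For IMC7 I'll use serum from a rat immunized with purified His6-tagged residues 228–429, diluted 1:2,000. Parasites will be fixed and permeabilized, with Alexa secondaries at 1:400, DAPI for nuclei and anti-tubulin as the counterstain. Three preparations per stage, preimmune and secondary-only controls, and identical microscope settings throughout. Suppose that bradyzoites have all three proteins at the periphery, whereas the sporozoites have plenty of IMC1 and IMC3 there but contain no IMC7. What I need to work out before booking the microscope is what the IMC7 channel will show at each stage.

Toxoplasma immunofluorescence was developed largely on tachyzoites, and it relies on antibodies reaching the cytoskeleton after ordinary permeabilization. Bradyzoites and sporozoites have the same basic pellicle, but their enclosures differ. Tissue cysts can be permeabilized or opened, whereas intact oocyst and sporocyst walls exclude antibodies and autofluoresce, especially under ultraviolet excitation. Sporozoites therefore need to be excysted, as is usual for this staining. Poor access would also remove the IMC1, IMC3 and tubulin signals, so it could not easily pass for a selective absence of IMC7.

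The method also relies on the serum distinguishing its target from related proteins. Antibodies recognizing shared alveolin motifs could outline a sporozoite rich in IMC1 and IMC3, and neither preimmune nor secondary-only controls would reveal this. However, alveolin repeats are degenerate, with more similarity in composition than in exact sequence. A misleading rim would require a substantial antibody population binding the relatives well at 1:2,000. That is possible, but family membership alone does not make it likely. Antibodies against the His6 tag have no comparable peripheral target. Dividing tachyzoites provide a convenient check, because daughter buds contain abundant IMC1 and IMC3 but lack IMC7, so specific serum should leave them unstained.

The IMC7 channel should therefore show a peripheral outline in bradyzoites and only background, similar to the preimmune control, in sporozoites. Those sporozoites should still show clear peripheral IMC1 and IMC3, along with tubulin and nuclear staining. Any leftover wall fragments may glow, but they will do so in the controls too. The microscope can be booked as planned, with the IMC7 exposure set below saturation on bradyzoites and held constant for both stages.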